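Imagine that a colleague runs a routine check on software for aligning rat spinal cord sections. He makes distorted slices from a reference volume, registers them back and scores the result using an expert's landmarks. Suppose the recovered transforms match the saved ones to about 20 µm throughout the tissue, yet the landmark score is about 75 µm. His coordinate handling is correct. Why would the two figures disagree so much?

Most people would first request repeat marks, but those cannot expose a consistent bias. The landmark score includes placement error, which dominates when registration is good enough, as is known from simulated mouse hindbrain. His figures point the same way. Why the marks are off is less clear, although resliced images may be harder to read.

He should score blind marks directly against the saved transforms. Without assuming the same split in real cord, he should then report annotator error and algorithm error separately, and label the 75 µm as combined.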